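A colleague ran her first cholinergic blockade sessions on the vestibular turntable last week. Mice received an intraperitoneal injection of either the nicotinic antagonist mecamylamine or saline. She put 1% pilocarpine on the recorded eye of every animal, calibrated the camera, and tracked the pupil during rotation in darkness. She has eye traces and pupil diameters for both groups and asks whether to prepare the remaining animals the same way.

She should continue with pilocarpine alone in both groups. That preparation falls short when a systemic muscarinic antagonist, such as scopolamine, blocks the sphincter receptors on which it acts. That is when brimonidine/timolol is added to weaken the dilator. Mecamylamine blocks nicotinic receptors, including those in autonomic ganglia. It may widen an untreated pupil, but pilocarpine acts downstream, directly on muscle receptors that remain available. Extra drops would bring a needless risk of sedation. She can correct her calibration for the logged diameters and compare gains at matching times as usual.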